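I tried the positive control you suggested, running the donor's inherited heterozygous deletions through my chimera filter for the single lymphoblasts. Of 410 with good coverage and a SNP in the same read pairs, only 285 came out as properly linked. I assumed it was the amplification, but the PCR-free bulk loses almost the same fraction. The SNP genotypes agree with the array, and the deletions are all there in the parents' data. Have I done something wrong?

Probably nothing at the bench. With real deletions failing equally in bulk, my best bet is that the filter demands perfect linkage. Mismapping and mis-clipping often make a read from a true deletion look like reference, and that one read sinks the site. Allow one such read on the deletion haplotype, but no deletion reads on the other, and compare recovery.

If losses remain, realign reads against both alleles, and count only those spanning the junction and any repeat with about 10 bases on each side. The rule must also accept deletions linked to either SNP allele. Finally, the same deletion can be placed differently in the VCF and BAM, so left-align both.

To tell these apart, log why each bulk site fails and view twenty in IGV with soft clips showing. Conflicts at read ends suggest miscounting, a lone conflicting read or clean linkage to the reference SNP allele implicates the rule, and shifted gaps mean placement.

The looser rule admits more chimeras, so give each cell its own support threshold for somatic calls. Fit candidates per phaseable position against read support as a constant (true deletions) plus an exponential decay (errors), and take the lowest threshold giving under 10% estimated false calls.

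Tune on half the sites and test on the rest, checking that known chimeras still fail. If repeats remain troublesome, exclude them from both controls and somatic calls, then correct each cell's rate by its recovery of inherited deletions.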